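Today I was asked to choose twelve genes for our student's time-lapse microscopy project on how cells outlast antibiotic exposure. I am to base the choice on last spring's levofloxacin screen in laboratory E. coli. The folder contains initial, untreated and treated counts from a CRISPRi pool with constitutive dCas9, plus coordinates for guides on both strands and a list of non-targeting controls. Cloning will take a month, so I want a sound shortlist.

Template-strand guides repress only mildly, yet mild repression is enough to change the behavior of cells when the target is as dosage-sensitive as a ribosomal gene. Strong guides against those targets, which pair with the coding strand, will mostly have disappeared before the drug went in. If I rank on strong guides alone, I could omit the very class our student should be filming. I need to read the weak guides as partial loss-of-function alleles.

I will first assign strands from the coordinates and keep the two sets apart throughout. Only the non-targeting guides go into my null. From frequencies, I will get baseline fitness as log2(untreated/initial) and drug response as log2(treated/untreated).

Next I will find the untreated count below which replicates stop agreeing. Genes with two or more coding-strand guides above it get scored from those. Essential genes that have lost their strong guides get a template-strand score, labeled accordingly. For each, I will average the responses, calculate Z = (gene mean − null mean)/null standard deviation, and compare the guides with the null by Mann-Whitney, adjusting for multiple tests.

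Before picking anything, I want the template-strand guides plotted by function. Most categories should be near neutral, with translation displaced toward tolerance. If so, it earns several of the twelve places. I won't assume other essentials protect, because reducing replication or wall synthesis often makes killing worse. Nor can I rule out a flat gene, whose guides may just be too feeble.

Among the positives, I will favor those with a modest baseline cost, which suggests real knockdown, and those last in their operons. We will build inducible versions and titrate them to about 50–90% of control fitness without drug.

Absolute colony counts must come before microscopy. The untreated pool's extra doublings can flatter slow growers, and direct evidence for this pattern is limited to one species, so I need our own measure of protection.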